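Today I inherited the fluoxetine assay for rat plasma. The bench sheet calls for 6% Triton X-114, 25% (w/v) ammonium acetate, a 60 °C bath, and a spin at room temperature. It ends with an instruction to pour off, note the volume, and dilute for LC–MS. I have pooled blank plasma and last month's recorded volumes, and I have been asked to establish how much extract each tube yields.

I need to see where the surfactant sits before trusting those volumes. This salt level can leave it suspended between aqueous layers, so pouring would leave salty water underneath, and I would count that as extract. I cannot assume our rat plasma does this, so I will examine a blank first. If I see three layers, I will pour off the highest and ease the lowest out with a microsyringe pushed to the tube bottom. The viscous material left is the yield, which I will measure before diluting.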